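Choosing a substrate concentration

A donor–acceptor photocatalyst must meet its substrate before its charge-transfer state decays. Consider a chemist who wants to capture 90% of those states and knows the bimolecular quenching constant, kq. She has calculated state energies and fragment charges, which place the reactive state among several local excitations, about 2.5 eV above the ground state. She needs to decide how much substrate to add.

If recombination at rate kCR is the main loss, she needs [S] = 9kCR/kq. Because kCR scales as the coupling squared, that coupling deserves most attention. A two-state estimate can be 30–100 times excessive, even for a fairly pure state, overstating the concentration roughly a thousand- to ten-thousandfold. The large gap probably amplifies contamination from nearby excitations. Separation couplings, by contrast, rise or fall by no more than about threefold.

Multistate fragment charge difference accounts for these neighbors. Form the donor-minus-acceptor charge matrix for the ground state and all low excited states, including bright ones, and find its eigenvectors U. Calculate H = UᵀEU, where E holds the state energies on its diagonal. Partition H by charge eigenvalue, near 0 or ±2, and diagonalize within each partition. The connecting elements are the couplings. Converge them by including higher states, then calculate Marcus–Levich–Jortner rates using relaxed, state-specifically solvated energies, assuming weak coupling and localized states.

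Evidence for the effect is limited and mixed. Test it by running both treatments and measuring the substrate-free lifetime.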